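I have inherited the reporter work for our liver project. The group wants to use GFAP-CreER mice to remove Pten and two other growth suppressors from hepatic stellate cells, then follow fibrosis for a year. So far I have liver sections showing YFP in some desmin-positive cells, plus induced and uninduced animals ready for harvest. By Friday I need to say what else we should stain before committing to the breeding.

I should add CD31 to every tissue's panel and deliberately search the vessels, especially in skin. Desmin tells me whether we hit the intended cells, but tamoxifen acts throughout the mouse, and GFAP-CreER can catch a few skin endothelial cells.

Could so few matter to a liver experiment? They could end it early. With Pten, Trp53 and Ptpn12 all gone, that small population is enough to give nearly every animal angiosarcoma. Pten/Trp53 loss alone leaves no such skin lesions, so another cross's clean record cannot reassure me. This is known for just one mainly FVB line, and I need to measure ours.

I'll take head, foot and perianal skin and mediastinum along with the organs. I'll pick vessels by CD31, then look for YFP, using ERG and confocal stacks to reject neighboring cells. Each site gets a labeled fraction of endothelium, counted across mice. With no positives, the 95% ceiling is about 3/N, or 0.1% for 3,000 cells. Any positives mean adding a Cre co-stain and checking for dark skin lesions throughout the year.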